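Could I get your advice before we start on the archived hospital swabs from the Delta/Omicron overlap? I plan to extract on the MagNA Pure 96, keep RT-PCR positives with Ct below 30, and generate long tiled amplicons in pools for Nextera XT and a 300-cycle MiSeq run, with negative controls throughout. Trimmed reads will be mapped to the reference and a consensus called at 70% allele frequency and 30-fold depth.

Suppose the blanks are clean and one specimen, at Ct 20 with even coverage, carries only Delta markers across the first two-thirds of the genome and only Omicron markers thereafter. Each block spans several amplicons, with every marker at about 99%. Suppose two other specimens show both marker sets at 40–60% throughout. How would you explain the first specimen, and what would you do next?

My first question is whether a mixture could look like this, since primer mismatches can make an amplicon favour one lineage. But that would need several neighbouring amplicons to pick Delta almost perfectly and all the rest to pick Omicron, with no dip in coverage. At Ct 20 there is too much template for chance dropout, and the blanks are clean. Your other two specimens also show what mixtures look like in this assay, with both alleles visible throughout. Those are co-infections or mixed samples, and their consensus sequences won't be meaningful.

So the first specimen has one dominant genome with a single switch, lying between the last Delta marker and the first Omicron marker. I'd re-extract and resequence it, read a single amplicon across the junction if the marker spacing allows, and compare each block with local sequences to look for parents or onward spread. I would call it a Delta–Omicron recombinant.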